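A mass spectrometrist would naturally expect that removing sodium shrinks the signals of sodium-bound amino acids. For some polar ones, the signals grow instead, probably because the original excess of sodium was interfering with their conversion into detectable ions.

Similarly, neat DNA from sheep nasal swabs ought to be the best template for finding a mycoplasma, yet tenfold dilution reveals more carriers by easing PCR inhibition. Both measurements are pulled down by something accompanying the target.

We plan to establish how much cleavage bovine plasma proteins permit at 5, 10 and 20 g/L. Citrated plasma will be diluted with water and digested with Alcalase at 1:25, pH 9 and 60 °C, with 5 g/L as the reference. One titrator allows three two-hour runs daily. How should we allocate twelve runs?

Here protein is the target, and plasma's small solutes accompany it into every replicate. Repetition would only make a low answer precise. Unlike the swabs, this system isn't rescued by dilution: the proposed reference is about a third too low. Schedule cleanup before booking the titrator.

1. Reserve some plasma. Dialyse the remainder cold at 14 kDa until the distilled water remains near 1 µS/cm.
2. Remeasure protein, then calculate dilutions and enzyme doses.
3. Assign eight runs to duplicates of both preparations at 5 and 20 g/L, and four to duplicates at 10 g/L, mixing preparations across days.
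4. Use dialysed plasma as the reference, expecting about 19% hydrolysis throughout.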